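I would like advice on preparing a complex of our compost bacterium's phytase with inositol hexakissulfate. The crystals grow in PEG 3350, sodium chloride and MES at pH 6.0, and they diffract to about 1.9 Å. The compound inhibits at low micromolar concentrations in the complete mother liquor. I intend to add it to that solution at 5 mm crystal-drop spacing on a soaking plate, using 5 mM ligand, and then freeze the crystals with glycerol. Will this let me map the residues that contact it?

A quick verdict that these crystals need an acid soak would risk their diffraction for no clear gain. That treatment is useful when inhibition is weak under the growth conditions. With E. coli AppA, for example, this compound is roughly a hundred times less potent in acetate at pH 5.5 than in glycine at pH 3.0, and weak binding is the likely reason that ordinary soaks at pH 6.5 fail.

Your compound, however, inhibits at low micromolar levels in the complete mother liquor. That figure already takes in the pH, the salt and the precipitant, so none of them prevents binding. At 5 mM you will be around a thousandfold above the inhibitory concentration.

Make up the ligand in mother liquor, confirm that the pH is still 6.0, and transfer the crystals. Include 5 mM ligand in the glycerol cryoprotectant so that it does not wash out. After collecting data, look for the entire molecule in an omit map before assigning contacts. Go ahead with the ordinary soak you planned.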